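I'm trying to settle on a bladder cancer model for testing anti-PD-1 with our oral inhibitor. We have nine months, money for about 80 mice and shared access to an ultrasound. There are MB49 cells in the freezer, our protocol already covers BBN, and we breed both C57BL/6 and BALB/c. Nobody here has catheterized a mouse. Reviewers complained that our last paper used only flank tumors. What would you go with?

I'd use BBN in male C57BL/6 mice. It gives mutation-rich tumors arising in the bladder, answers the reviewers and needs no catheter. Don't make up numbers with your BALB/c females, which can develop renal pelvis and ureter tumors instead and die early.

- Start about 65 mice now on 0.05% BBN, since you only have time for one run, and confirm approval for both treatments.
- Scan full bladders every two weeks from week 14. As tumors appear, often around weeks 16 to 22, stop BBN and randomize by size.
- Aim for 12 to 14 each on control, inhibitor, anti-PD-1 (200 µg intraperitoneally twice weekly) and combination for four weeks, finishing with bladder weight and stage.
- Use the remaining mice for tolerability and scanning practice.

Orthotopic MB49 is better if you can't start within about six weeks. It gives results in a month, but needs approval and training in instillation or ultrasound-guided wall injection.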